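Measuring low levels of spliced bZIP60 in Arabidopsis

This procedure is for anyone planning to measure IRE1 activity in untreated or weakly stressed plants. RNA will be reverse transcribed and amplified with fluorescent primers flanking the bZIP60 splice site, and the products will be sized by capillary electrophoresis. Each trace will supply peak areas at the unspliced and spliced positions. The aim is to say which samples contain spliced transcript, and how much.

Include genomic DNA and no-template controls in every run, and judge faint peaks against them. A small spliced-size peak appears even without splicing, so counting all of it overstates low activity.

1. Prepare replicates of fresh genomic DNA, matched to the samples' unspliced template input. It contains no spliced transcript, so its peak measures the background.
2. Add a no-template reaction to reveal contamination. Include IRE1 double mutant cDNA if available, because it also controls for reverse transcription, and a DTT-treated sample to show that the assay works.
3. Use the same PCR conditions and capillary run throughout, so that the background applies to these samples.
4. Inspect the no-template trace. If it has the peak, clean up and repeat.
5. Set a threshold, such as the genomic DNA mean plus three standard deviations. This allows for scatter in the background and is the step that decides each call.
6. If the genomic DNA signal is stable, subtract it from samples that clear the threshold. This assumes equal background from DNA and cDNA, so the mutant should correct to about zero.
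7. Give a percentage only if template dilutions show that both peaks are linear. Expect the abundant unspliced form to saturate and distort the ratio.
8. Otherwise, consider a standard curve. Reverse transcribe and amplify 1 to 1,000 copies of in vitro transcribed spliced RNA like the samples, and use the linear range. Spliced copies per microgram equal N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is genomic DNA background on the same scale. B is the subtraction in step 6, so apply it once. Whether excess unspliced template biases this count is unknown.
9. Report splicing for samples whose uncorrected signal clears the threshold. Enter the rest as "not detected above background."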